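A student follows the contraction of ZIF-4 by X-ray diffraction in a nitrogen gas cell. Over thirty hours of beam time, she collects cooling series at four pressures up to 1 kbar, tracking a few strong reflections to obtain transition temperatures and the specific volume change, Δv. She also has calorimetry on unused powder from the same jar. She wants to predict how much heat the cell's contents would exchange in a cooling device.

The usual approach combines the new volumes with the unused powder's entropy change. Its flaw is assuming that both still describe one material.

Question 1. Why might they differ when she stayed below published amorphization limits?

Answer. Those limits depend on the pressure medium. Nitrogen enters the pores, whichever instrument holds the sample. Within hours it can lastingly raise the transition by tens of kelvin and deactivate much of the powder. Some becomes a dense polymorph, and some is probably blocked by retained gas, although that explanation is inferred.

Question 2. What should she measure next?

Answer. She should run ambient-pressure calorimetry on the recovered powder, scanning widely for a faint peak. She also needs whole-pattern phase quantification above and below that transition, since the positions of selected reflections cannot tell her how much material switches.

Question 3. Which entropy change answers her question?

Answer. The remeasured value per total mass does, giving the recovered powder's heat per kilogram as TΔS(total). To check her slope, she instead needs ΔS(active) = ΔS(total)/f, where f = 1 − w(dense) − w(untransformed) and both w values are fractions of total mass. She then compares Δv/ΔS(active) with dT/dp fitted to pressurized points alone.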